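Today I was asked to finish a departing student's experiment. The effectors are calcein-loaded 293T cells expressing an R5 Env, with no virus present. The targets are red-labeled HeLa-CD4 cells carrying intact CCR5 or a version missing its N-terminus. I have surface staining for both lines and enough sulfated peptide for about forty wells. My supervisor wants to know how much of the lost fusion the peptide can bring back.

What matters most is how long the cells spend with peptide before they can fuse. Truncated CCR5 seems to take hours to engage, and that clock starts only once peptide binds. Going straight to 37°C risks a severalfold underestimate, probably through Env inactivation, and a cool wait without peptide gains nothing.

So 200 μM peptide goes in with the cells. They will sit for two hours as warm as arrest allows, which I will check but expect to be 27°C. The intact line needs about 18°C, too cold for the truncated one. Both then get two hours at 37°C without washing.

I will count F = fused / (fused + unfused targets touching effectors) and report 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact), together with receptor densities.

Saturating gp41 inhibitor added just before warming will test the arrest. Since my Env may gain little, spare wells go to direct coculture, late peptide and longer holds. Only a plateau counts as maximal rescue, and only under these favorable conditions.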